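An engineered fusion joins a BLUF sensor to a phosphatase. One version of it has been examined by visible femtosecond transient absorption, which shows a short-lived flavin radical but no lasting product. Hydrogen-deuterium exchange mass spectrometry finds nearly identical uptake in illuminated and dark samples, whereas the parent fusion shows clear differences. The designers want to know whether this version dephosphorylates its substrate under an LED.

Measure phosphate release under the continuously running LED and in darkness, alongside the parent. The reason follows from what each instrument records.

The lasting transient absorption signal scales with the quantum yield Φ. Under an LED of photon flux I, molecules with cross-section σ activate at ΦσI and recover at 1/τ. Equating the forward and return flows gives an occupancy of ΦσIτ/(1 + ΦσIτ). A long lifetime τ can thus compensate for a yield buried in noise.

The exchange difference roughly follows the active fraction in light minus that in darkness. It approaches zero when both are low, but also when both are high. Two blank results can consequently come from an efficient catalyst.

Titrate substrate and fit v = kcat[E][S]/(KM + [S]), reporting each constant and kcat/KM. Inspect the unnormalized dark rate for signs of pre-activation. Also check whether prolonged illumination moves the flavin absorption slightly to the red, which would suggest accumulation.

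This argument shows that hidden activity is possible without saying how likely it is. Only the rates settle it for this fusion.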